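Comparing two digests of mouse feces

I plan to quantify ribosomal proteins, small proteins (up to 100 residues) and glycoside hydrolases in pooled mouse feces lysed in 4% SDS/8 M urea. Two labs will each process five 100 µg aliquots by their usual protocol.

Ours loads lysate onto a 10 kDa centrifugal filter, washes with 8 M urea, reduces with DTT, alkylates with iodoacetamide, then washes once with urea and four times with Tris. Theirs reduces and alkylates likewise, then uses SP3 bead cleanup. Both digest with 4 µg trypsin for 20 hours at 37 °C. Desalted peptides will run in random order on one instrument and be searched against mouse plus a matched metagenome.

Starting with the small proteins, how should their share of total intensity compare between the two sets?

The obvious worry is that a protein of 100 residues weighs only about 11 kDa, so much of your small fraction might wash through the filter. Consider what such a protein experiences, though. It arrives unfolded by SDS and urea, whereas the cut-off describes compact molecules. As rough estimates, a folded 10 kDa protein has a hydrodynamic radius of 1.7 nm, while unfolded chains of 50 and 100 residues have radii of 2 and 3 nm. Throughout loading, urea washing, reduction and alkylation, most small proteins therefore behave as though they were above the cut-off.

Their better chance to escape comes during the four Tris washes, when the urea disappears. A few robust, single-domain proteins could refold and partly leak. Many others, however, have lost the disulfides, metals or RNA partners that held them compact, so they will stay expanded, aggregate or stick to the concentrated material on the membrane. Even a refolded 7 to 10 kDa protein is partly retained. Halving the class's share would require extensive escape by its most abundant members, which seems unlikely. Most should remain until trypsin releases them as peptides.

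In the other lab, the same protein meets organic solvent and aggregates onto beads along with the bulk protein. That capture depends little on size, although very short, soluble chains can be lost there too. It then receives the same digestion, so its limited number of tryptic peptides handicaps it similarly in both sets.

I would expect small proteins to make up a similar, minor share of total intensity in both sets, with no major depletion on your filter. Any shortfall should be modest and concentrated among chains below roughly 40 to 50 residues and a few readily refolding proteins.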